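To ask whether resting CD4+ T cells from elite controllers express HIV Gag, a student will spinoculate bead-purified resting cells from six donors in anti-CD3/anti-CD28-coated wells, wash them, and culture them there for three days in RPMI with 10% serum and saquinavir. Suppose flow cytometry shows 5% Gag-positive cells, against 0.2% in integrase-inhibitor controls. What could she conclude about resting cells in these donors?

The conclusion depends on whether the cells are still resting when Gag is measured. Bead purification, if done by negative selection, should leave them largely undisturbed, as should washing and ordinary serum-containing medium. Saquinavir blocks maturation of new virions and limits spread without preventing Gag synthesis. Centrifugation and virus binding can cause some signalling and cytoskeletal change, but they do not ordinarily drive resting T cells into full activation, so they are a minor concern.

The well coating matters far more. Immobilized anti-CD3 with anti-CD28 is a standard way to activate T cells, even if it is intended here only to hold them in place. Spinning presses the cells onto that surface, washing does not remove the coating, and they remain on it for three days. Most would be expected to express CD69 within hours, then CD25, and to enlarge and begin dividing. Activation raises dNTP supply, relieves SAMHD1 restriction and induces the factors that drive HIV transcription. Saquinavir prevents none of this. The stimulus is easily strong enough to account for the entire positive population.

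Gag staining could also reflect input virions stuck to the cells, but the integrase-inhibitor controls received the same inoculum and show only 0.2%. The excess of about 4.8 percentage points therefore supports new, integration-dependent expression. It says nothing about activation state.

She could conclude that CD4+ T cells from these donors, isolated as resting cells and then stimulated through CD3 and CD28, express Gag after infection in vitro. She could not conclude that resting cells do so. To answer that question, she should spinoculate and culture in uncoated wells, retain the integrase-inhibitor control, and confirm at harvest that the Gag-positive cells lack CD69, CD25 and HLA-DR and have not divided. The coated wells can serve as the activated positive control.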